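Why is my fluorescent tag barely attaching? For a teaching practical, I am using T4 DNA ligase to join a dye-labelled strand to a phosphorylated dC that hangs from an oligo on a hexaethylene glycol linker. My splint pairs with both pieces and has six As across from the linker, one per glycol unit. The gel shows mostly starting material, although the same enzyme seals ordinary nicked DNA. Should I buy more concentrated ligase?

Best answer: Change the splint first, putting two unpaired Ts across from the linker. Counting glycol units overestimates the room available. Your linker usually spans around 19 Å, which suits two bases, but six stacked As need roughly 29 Å. Extra enzyme will not close that distance. Even six Ts should improve yield by tens of times, probably because they loop out while As remain stacked. That mechanism has not been shown structurally, so check the fix by running old and new splints side by side with ATP at or below 33 µM.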